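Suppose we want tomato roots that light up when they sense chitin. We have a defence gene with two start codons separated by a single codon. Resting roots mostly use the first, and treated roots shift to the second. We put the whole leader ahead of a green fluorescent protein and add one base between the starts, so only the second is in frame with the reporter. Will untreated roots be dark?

Probably not, because some ribosomes scan past the first start even at rest, and a frameshift cannot stop them. Keep your extra base and make two more changes together. Give the first start a strong, adenine-rich Kozak context with a purine at −3, and add about 15 nucleotides between the starts, making your gap 19. Either change alone can still leak. You may fear losing the response, but elicited bypass can survive a stronger start and replacement of the downstream coding sequence. This rests on one leader, so compare mock-treated and chitin-treated roots yourself.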